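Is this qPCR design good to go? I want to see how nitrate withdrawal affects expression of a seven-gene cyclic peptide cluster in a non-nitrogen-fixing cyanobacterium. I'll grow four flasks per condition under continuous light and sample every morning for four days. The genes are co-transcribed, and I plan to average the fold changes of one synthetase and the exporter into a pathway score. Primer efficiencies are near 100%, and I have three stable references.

Best answer: Look at what the score assumes. Combining two components treats them as repeat measurements of a single underlying response, which the unmeasured components supposedly share too. If they actually respond differently, the combined number may describe none of them. Genes on a common transcript can do just that, perhaps owing to promoters or terminators within the cluster, or to unequal RNA stability.

With this kind of organism and stress, a synthetase can go down while an exporter goes up. Your score could then land near "no change" even as peptide content falls. The evidence doesn't establish how often clusters behave this way, but your score would hide it if yours did.

Neither one gene nor two can be assumed to represent an operon, so I'd change the design before starting. Put an amplicon in each of the seven genes, or use RNA-seq with per-gene counts, and drop the averaging. Keep your morning schedule, adding peptide per cell and a measure of bleaching.

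Plot each gene against time, and test agreement through interactions involving gene and treatment. One gene being significant while another isn't does not demonstrate a difference. If you can't afford all seven, cover every role and transcription unit, include several synthesis genes, and limit your claims, especially negative ones, to the genes assayed.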